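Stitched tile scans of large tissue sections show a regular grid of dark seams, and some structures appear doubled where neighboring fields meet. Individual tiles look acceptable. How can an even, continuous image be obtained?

Apply flat-field correction, then restitch using image-based alignment. The dark grid comes from uneven illumination, while the doubling comes from misplaced tiles.

Record a reference for each channel with the same optics, using a uniform fluorescent slide, or a blank area for brightfield. For existing scans, BaSiC in Fiji can estimate shading from the raw tiles. Then run Grid/Collection Stitching with overlap computation and linear blending enabled.

Acquire future scans with 10 to 15% overlap, or 20% for sparse tissue. If doubling persists, recalibrate the pixel size and camera rotation relative to the stage. If seams remain, crop to the evenly lit center of the field. A three by three test scan will confirm the fix before you commit to a whole section.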